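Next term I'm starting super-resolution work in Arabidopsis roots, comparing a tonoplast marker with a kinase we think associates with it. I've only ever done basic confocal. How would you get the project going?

I'd begin with fluorescent protein lines on an Airyscan or SIM system, and move to STED only if you need it. Both are gentler on live roots, and cell walls make dye labelling less predictable.

Start the plants now, because stable lines take months. Fuse the kinase to mGFP or mNeonGreen under its own promoter, ideally checking that it rescues the mutant, and cross it with an established red tonoplast marker such as tagged VAMP711. Keep the fluorophores on the cytosolic side, away from the acidic lumen. Transient expression in Nicotiana benthamiana can check the constructs meanwhile.

Mount five-day-old seedlings in half-strength MS under a #1.5 coverslip with a spacer. Image epidermal cells near the root tip with a water or silicone objective, scanning channels sequentially by line because vacuoles move. Include wild-type and single-label roots.

The main trap is that the vacuole squeezes cytoplasm into a thin layer, so even a soluble kinase can look like tonoplast. Use young cells with plenty of cytoplasm, and compare profiles across the membrane with a free cytosolic GFP control. Aim for ten roots in each of three sowings.

If the kinase is enriched there, FRAP or membrane fractionation can support association. To show closeness to a particular partner, FRET-FLIM will tell you more than extra resolution.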